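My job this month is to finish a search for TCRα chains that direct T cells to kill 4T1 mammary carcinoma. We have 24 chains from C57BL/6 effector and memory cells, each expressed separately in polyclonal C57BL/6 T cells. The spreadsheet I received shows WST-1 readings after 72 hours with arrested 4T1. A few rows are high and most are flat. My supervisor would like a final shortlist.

I cannot read those flat rows as failures to kill. They only show that 4T1 did not drive measurable growth, and perhaps half of my real killers are among them.

Because 4T1 is H-2d, I need BALB/c spleens for a second stimulator. I will rerun every chain at 100,000 responders per well against 300,000 mitomycin-treated splenocytes and, alongside, 50,000 treated tumor cells. C57BL/6 splenocytes and E0771 will be the syngeneic controls. In each assay, a hit has to rise significantly above its own backgrounds and above untransduced and vector-only cells on the allogeneic stimulator.

The choice that matters most is to merge the two hit lists. One pass earns a place, because either stimulator can miss a useful chain.

Spleen reactivity does not prove tumor recognition, so the shortlist will come from a 24-hour, 2:1 coculture with untreated fluorescent targets. I want a propidium iodide-positive fraction of 4T1 significantly above that with control T cells, with E0771 spared.

The expected loss is only loosely known. With a panel this small, I can check it by testing the double negatives for killing too.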